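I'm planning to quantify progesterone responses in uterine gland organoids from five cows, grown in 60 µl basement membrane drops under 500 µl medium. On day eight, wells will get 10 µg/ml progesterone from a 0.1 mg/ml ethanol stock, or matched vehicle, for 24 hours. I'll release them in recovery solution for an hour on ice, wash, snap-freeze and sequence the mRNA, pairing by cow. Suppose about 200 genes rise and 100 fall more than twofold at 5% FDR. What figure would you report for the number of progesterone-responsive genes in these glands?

The dilution deserves a look before the gene count. Going from 0.1 mg/ml to 10 µg/ml is only tenfold, so each 500 µl of medium will contain 50 µl of stock. That is 10% ethanol, or about 9% once the gel equilibrates, roughly 1.5 M.

A matched vehicle control works for the usual steroid experiment because the solvent is at about 0.1% and leaves the cells essentially normal. You would be nearly a hundred times above that. The gel offers no protection, since ethanol diffuses through it quickly, and evaporation from a covered plate will be too slow to prevent hours of exposure. I would expect membrane damage, severe stress and substantial cell death in both arms. Subtracting the vehicle cannot recover the response that healthy cells would have made, and pairing by cow and controlling the FDR do not address that.

The progesterone dose is a lesser concern. At about 32 µM, it is roughly a thousand times luteal blood concentrations and could act beyond the progesterone receptor.

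I would not report a number of progesterone-responsive genes from this design. The roughly 300 genes would only be differences between progesterone and vehicle in ethanol-injured organoids, and the true count could be higher or lower. Make a stock of at least 10 mg/ml, so that the same dose brings no more than 0.1% ethanol, or preferably use about 0.1–1 µM progesterone. Include untreated wells, confirm viability and receptor expression, and take your figure from that experiment.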